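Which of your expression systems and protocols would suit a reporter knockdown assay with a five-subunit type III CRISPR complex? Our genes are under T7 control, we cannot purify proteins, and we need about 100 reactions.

An E. coli extract system with T7 polymerase, such as myTXTL, is the best fit, because the complex can assemble directly from plasmids without purification. A defined PURE system costs more and is mainly worthwhile if background RNA degradation proves troublesome.

1. Order enough of one lot for about 1 mL of reactions, covering 100 at 5 µL plus pilots and losses.
2. Prepare clean plasmids encoding the five subunits, a repeat-spacer-repeat guide and Cas6 for guide processing. Linear templates need nuclease protection, such as GamS.
3. Design three or four guides complementary to the ribosome binding region or early coding sequence of a GFP transcript, since late sites may give no knockdown.
4. Start with 0.5 to 1 nM reporter and about 1 nM of each other plasmid. If the mix lacks T7 polymerase, add 0.2 nM of its expression plasmid. Include 0.5 mM IPTG for T7lac promoters.
5. Add all plasmids together, including the reporter, since expressing a Csm complex first can erase knockdown. This may not hold for every type III system, but delay the reporter only after testing both schedules with a working guide.
6. Run sealed triplicates at 29°C, reading every ten minutes for 16 hours, with reporter-only and blank controls.

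Calculate knockdown against a nontargeting guide with the same DNA load, since expressing five subunits itself lowers GFP. If knockdown is weak, reduce the reporter first, then titrate the effector. A nuclease-dead Csm3 or Cmr4 control will show whether the effect requires RNA cleavage.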